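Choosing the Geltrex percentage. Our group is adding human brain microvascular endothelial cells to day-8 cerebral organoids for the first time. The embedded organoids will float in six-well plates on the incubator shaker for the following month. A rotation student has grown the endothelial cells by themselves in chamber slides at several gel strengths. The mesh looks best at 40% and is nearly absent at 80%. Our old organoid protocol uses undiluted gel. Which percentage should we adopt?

A quick answer of 40%, or 60% as a compromise, would give fragile droplets and discard a concentration that works. The slides contain no tissue for the cells to move onto, and they are never shaken.

1. Begin with 80%. The gel merely carries the cells for a while. As it erodes and the organoid grows, they land on its surface, connect and invade.
2. Treat 60% as the edge of stability. It branches better, but the droplets readily come apart in transfer and on the shaker.
3. Do not return to nearly neat gel, because 95% delays delivery and leaves sparse, discontinuous vessels.
4. For each organoid, stir 50,000 cells in 5 µL into 20 µL of ice-cold Geltrex. Embed and set for 30 minutes at 37°C, so that the cells are held around the tissue.
5. Run 70% and 90% alongside at the same cell density, since the supporting evidence is narrow. After shaking, judge droplet survival and CD31 networks on the organoids. Lower the percentage only when networks are insufficient and the softer droplets last.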